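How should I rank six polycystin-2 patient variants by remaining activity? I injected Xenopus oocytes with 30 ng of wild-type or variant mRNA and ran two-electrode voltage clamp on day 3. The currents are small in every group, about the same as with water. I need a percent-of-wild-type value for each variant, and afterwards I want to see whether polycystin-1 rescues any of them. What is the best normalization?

Repeat the injections with 90 ng per oocyte and record on day 7 before normalizing anything. Wild-type polycystin-2 looks silent at days 3–5 even at that dose, so your present denominator is noise. This timing comes from one laboratory, so confirm that wild type clearly exceeds same-age, water-injected controls. Then calculate 100 × (variant − water)/(wild type − water) from mean currents at one voltage. Avoid boosting the signal with the gain-of-function F604P background. Polycystin-1 can lower that mutant's inward current while raising wild-type current, which could reverse your conclusion about rescue.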